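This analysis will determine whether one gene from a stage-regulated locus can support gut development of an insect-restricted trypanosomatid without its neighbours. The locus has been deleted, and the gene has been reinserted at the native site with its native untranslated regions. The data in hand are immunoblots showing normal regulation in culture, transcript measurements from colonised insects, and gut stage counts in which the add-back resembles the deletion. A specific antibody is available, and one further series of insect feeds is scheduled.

Measure the protein in cells taken from the insect, beside an intact whole-locus add-back, before drawing any conclusion about sufficiency. Trypanosomatids regulate expression largely after transcription, and a construct that behaves normally in culture can produce RNA but no detectable protein in the gut. The existing data therefore cannot separate an inadequate gene from an unexpressed one.

1. Feed wild type, the deletion, the single-gene add-back and the whole-locus add-back to insects in parallel. Retain the original gene order and spacing, since a locus rebuilt from separate constructs may not rescue. Match copy number where possible.
2. Dissect the relevant gut region when wild type expresses the protein. If expression starts early enough, also sample before the lines diverge.
3. Use immunofluorescence, which suits scarce cells of mixed stages. Process cultured add-back cells alongside with identical settings. Do not substitute sugar medium or gut homogenate, which can miss the loss.
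4. Define background using gut-derived deletion cells. Assign stages by morphology without reference to the stain. Within each stage, compare intensity and the fraction of positive cells across lines.
5. Pass the construct only if gut-derived cells show protein at the expected stage and location, at levels comparable to the rescuing whole-locus line. Use RNA data only to diagnose failures.

Interpretation will follow these rules.

- If expression passes and only the whole locus rescues, the gene alone is insufficient in this background.
- If protein is missing from stages that express it in controls, the construct is suspect.
- If the expressing stage is never reached, missing protein could be either the cause or the result of arrest.

Whenever protein is absent or unmeasured, report that the construct did not rescue and sufficiency remains unresolved. A redesigned construct may settle the matter, although unregulated episomal expression can mislead.

The evidence for this precaution is qualitative and narrow, so the frequency of such failures is unknown. The staining will show whether this line is affected.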